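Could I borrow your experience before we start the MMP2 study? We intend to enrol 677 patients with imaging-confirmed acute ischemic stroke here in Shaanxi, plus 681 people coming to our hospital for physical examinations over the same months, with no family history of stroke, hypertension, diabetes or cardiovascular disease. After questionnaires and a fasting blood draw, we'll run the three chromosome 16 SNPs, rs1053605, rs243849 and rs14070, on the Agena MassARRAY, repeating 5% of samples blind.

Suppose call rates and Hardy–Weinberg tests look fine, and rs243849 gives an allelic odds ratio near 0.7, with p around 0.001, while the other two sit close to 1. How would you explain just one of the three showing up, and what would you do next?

Let's begin with what we measure: the masses of extended primers, which identify inherited alleles. Acute stroke and its treatment won't change those. If we take a control allele frequency of roughly 20%, an odds ratio of 0.7 means about 15% in patients. With no association we would expect all three ratios near 1, and p around 0.001 survives correction for three tests.

Could age, sex, smoking or drinking produce that gap? Our groups may well differ in them, but a confounder must also track genotype. These are autosomal variants with no obvious reason to vary appreciably with any of those factors. Even a 30-point imbalance in smoking would need allele frequencies to differ by roughly 17 points between smokers and non-smokers. Adjustment should therefore move our estimate only modestly.

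Could one assay be miscalling? We would need roughly 70 alleles wrongly assigned, in one direction and in one group. Good call rates and Hardy–Weinberg fit, together with concordant blind repeats, would make that unlikely.

Our controls are also selected for a healthy family history. That could enlarge the contrast or let an association with hypertension or diabetes contribute, although producing the whole effect would require an unusually strong influence on those traits for a common variant.

We would read this as a credible association of the rs243849 allele with lower odds of stroke. One signal in three is unsurprising, because SNPs in the same gene can have different frequencies and be weakly correlated, so only one may tag the relevant haplotype. Next we would inspect its genotype clusters, calculate pairwise r², run adjusted and haplotype analyses, and replicate with population controls. Since rs243849 is synonymous and may only be a marker, fine mapping and expression work should precede any causal claim.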